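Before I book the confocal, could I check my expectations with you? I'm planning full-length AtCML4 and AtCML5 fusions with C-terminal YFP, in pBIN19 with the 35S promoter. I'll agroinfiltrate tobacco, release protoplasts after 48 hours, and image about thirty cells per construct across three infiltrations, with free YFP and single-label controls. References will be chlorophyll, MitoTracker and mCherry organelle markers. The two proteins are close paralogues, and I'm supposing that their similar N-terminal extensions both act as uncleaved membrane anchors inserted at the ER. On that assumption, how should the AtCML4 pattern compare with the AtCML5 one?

I'll start with what this fusion method relies on: the tag must leave the targeting signal free, and the host must recognise that signal. With uncleaved N-terminal anchors, C-terminal YFP should sit well clear, following the calmodulin-like domain, probably in the cytosol. Tobacco shares the relevant sorting machinery with Arabidopsis, and removing the wall should matter little to such proteins.

Could similar anchors still sort differently? Transmembrane length and flanking charges influence how far a protein travels beyond the ER, but I have no reason to assume a decisive difference between these close paralogues.

I also wonder about 35S overloading the sorting machinery. It could add ER or plasma membrane signal in the brightest cells. To create a false difference, though, one fusion would need to accumulate far more than the other across infiltrations. Comparing cells of similar, modest brightness handles that, although agreement would not prove the native location.

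I therefore expect AtCML4 to look essentially like AtCML5, with similar marker overlap. My best guess is small endomembrane puncta or vesicles, Golgi or endosomal, perhaps with some ER, since ER insertion alone doesn't fix the destination. Both should be distinct from chlorophyll, MitoTracker and the nuclear and cytosolic spread of free YFP. I would book the confocal.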